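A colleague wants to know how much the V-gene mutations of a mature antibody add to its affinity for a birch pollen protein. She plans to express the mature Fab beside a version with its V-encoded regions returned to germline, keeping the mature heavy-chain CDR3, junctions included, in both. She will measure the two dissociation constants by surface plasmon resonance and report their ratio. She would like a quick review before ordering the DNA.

Keeping a mature junction can mislead when a construct stands in for the precursors a vaccine must prime, because unexposed people may mostly carry another residue at an ambiguous position. That job calls for a search of their repertoires. Her question, however, concerns only what the V-gene mutations contribute to this antibody's binding. The heavy-chain CDR3 must therefore be identical in both Fabs, since changing it would mix a junction effect into her ratio. The design is correct, and she should order both constructs as drawn.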